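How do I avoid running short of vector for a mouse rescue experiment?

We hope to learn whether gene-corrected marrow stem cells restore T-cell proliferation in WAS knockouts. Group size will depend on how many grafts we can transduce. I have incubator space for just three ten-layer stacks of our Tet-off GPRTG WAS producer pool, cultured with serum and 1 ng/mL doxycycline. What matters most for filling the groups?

Resist the usual urge to rinse off the doxycycline. Your pool induces without that step, and rinsed stacks deliver less infectious vector, less predictably, which means fewer grafts. After 96 hours of growth from 2 × 10⁴ cells/cm², simply replace the medium with drug-free medium. Repeat daily, discarding the 24-hour collection and keeping the rest.

Fixed beds differ: experience is still thin, but it points to a volume exchange for about three harvests and only perfusion for a week. With your stacks, just drain and refill.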